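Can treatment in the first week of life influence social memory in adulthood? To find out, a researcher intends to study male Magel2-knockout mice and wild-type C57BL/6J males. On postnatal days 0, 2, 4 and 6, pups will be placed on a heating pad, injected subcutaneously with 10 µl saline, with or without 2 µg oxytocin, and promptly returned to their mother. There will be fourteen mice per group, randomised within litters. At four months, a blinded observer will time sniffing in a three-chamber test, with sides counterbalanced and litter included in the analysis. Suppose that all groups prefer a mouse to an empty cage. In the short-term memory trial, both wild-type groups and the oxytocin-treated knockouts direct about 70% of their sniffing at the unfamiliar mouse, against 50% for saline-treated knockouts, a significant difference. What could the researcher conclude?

The three-chamber test was developed on healthy adult mice, and it reads as memory only if the animal explores, takes an interest in other mice, tells individuals apart and favours novelty. Knockouts could be sluggish or socially indifferent, but yours prefer a mouse to an empty cage, and scoring the share of sniffing largely allows for lower activity. Finer odour discrimination and the appeal of novelty are less directly tested. That limits what you can say about mechanism, although it does not undermine the treatment effect.

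The test is also usually run on mice reared with little disturbance, whereas yours will have been separated and injected four times. Early stress can alter adult behaviour, but to explain this result it would have to differ between saline and oxytocin groups, which receive identical handling within the same litters. The separations are brief and warm, and injected wild types still reach a healthy 70%. Knockouts might be unusually sensitive to handling, but so mild a procedure is unlikely to create the whole deficit, and oxytocin would still have prevented it.

You could conclude that oxytocin in the first postnatal week produces a lasting rescue of short-term social recognition in male Magel2 knockouts, from chance to about the wild-type level, with no evident effect in wild types on this measure. Since the peptide is cleared long before four months, this points to an enduring developmental effect. The experiment does not establish where oxytocin acts, or whether the benefit extends to females or long-term memory.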